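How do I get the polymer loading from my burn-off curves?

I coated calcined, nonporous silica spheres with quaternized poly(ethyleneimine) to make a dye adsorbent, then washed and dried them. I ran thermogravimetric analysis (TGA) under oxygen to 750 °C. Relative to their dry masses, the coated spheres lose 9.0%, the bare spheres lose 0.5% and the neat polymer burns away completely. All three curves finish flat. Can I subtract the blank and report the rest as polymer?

Best answer: Yes, the ordinary blank correction suits your sample.

That calculation becomes unreliable when the support can burn along with its coating. Oxidized carbon nanotubes carrying this kind of polymer appear to do so, even at temperatures the bare tubes withstand. Their carbon gets counted as polymer, and a separate blank cannot reveal it. Such samples call for nitrogen elemental analysis.

Your support is silica, which is already fully oxidized and cannot burn, whatever you coat it with. Its small loss comes mainly from surface hydroxyl groups leaving as water, and your blank accounts for that reasonably well.

Take each percentage loss, L, over the same temperature range and on a dry basis:

Polymer wt% = 100 × (L_coated − L_bare)/(L_polymer − L_bare).

Your figures give 100 × (9.0 − 0.5)/(100 − 0.5), or about 8.5% polymer. The flat ends of the curves and the lack of residue from the neat polymer indicate that combustion is complete. Repeat the run to estimate the scatter, and report the TGA value with the gas and temperature range.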